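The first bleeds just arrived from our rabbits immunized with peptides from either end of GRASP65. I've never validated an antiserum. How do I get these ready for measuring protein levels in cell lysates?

Start by testing the crude sera on westerns, then affinity purify the promising ones. Freeze most of each bleed in aliquots, keeping a working tube at 4 °C with 0.02% azide.

Run 20 to 30 micrograms of SDS lysate from control and GRASP65 knockout or siRNA-treated cells. Try each serum at 1:500, 1:2,000 and 1:10,000 overnight at 4 °C, alongside the same rabbit's preimmune serum. You want a band near 65 kDa that disappears on depletion. Peptide competition is weaker evidence, because it also blocks cross-reactive bands. First bleeds are often weak, so wait for later boosts before giving up.

To purify, bind serum to immobilized peptide, elute with 0.1 M glycine at pH 2.5 straight into Tris to neutralize, and dialyze into PBS.

Be careful with the N-terminal serum. GRASP65 is myristoylated on glycine 2, so antibodies against an unmodified terminal peptide, even one omitting that glycine, may miss the mature protein or report changes in lipidation as changes in amount. Yours may be fine, but check by blotting C-terminally tagged wild-type and nonmyristoylated G2A GRASP65. A much weaker wild-type band at equal tag signal makes the serum unsuitable for total levels. That region also resembles GRASP55. I'd favor the C-terminal serum for quantification, provided its peptide matches your species, though mitotic phosphorylation and apoptotic cleavage can alter the bands.

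Finally, run a twofold lysate dilution series to find the linear range, normalize to a total protein stain, and confirm important changes with a second antibody.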